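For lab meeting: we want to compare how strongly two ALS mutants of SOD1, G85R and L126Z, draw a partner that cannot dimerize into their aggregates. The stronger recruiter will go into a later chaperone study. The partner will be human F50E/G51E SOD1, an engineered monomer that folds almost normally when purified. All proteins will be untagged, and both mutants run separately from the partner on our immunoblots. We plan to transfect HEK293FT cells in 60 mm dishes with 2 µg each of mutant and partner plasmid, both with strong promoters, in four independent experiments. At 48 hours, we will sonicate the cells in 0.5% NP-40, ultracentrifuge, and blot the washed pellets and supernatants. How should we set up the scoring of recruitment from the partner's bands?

The natural score is the fraction of partner in the pellet, so I need to ask whether pelleted partner really means recruited partner.

Band confusion is excluded because both mutants run separately from it, and there are no tags to drive aggregation. Antibody affinity cancels when I compare the same protein between fractions. Washing should remove most trapped soluble material.

What I can't dismiss is the partner becoming insoluble by itself. It folds almost normally when purified, but here it must mature in cells under a strong promoter. Overexpressed SOD1 can outrun copper loading and disulfide formation, and this variant also lacks the stabilization of dimerization. It might therefore pellet substantially without either mutant. Both would then look like strong recruiters, and a small difference could simply reflect how each affects partner expression.

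Would a control reveal that? Wild-type SOD1 could stay soluble while the monomer fails to, so the baseline must use the partner itself. Empty vector would match DNA but not competition for expression. I prefer 2 µg of partner plus 2 µg of the same vector expressing an unrelated soluble protein, with total partner signal showing how well expression matches.

The mutants may also form different amounts of aggregate. That would matter for recruitment per unit of aggregate, but for choosing the mutant that brings down more partner under these conditions, it is part of the effect I want.

I would therefore score pellet divided by pellet plus supernatant, using unsaturated partner bands corrected for the proportion of each fraction loaded. I would subtract the mutant-free baseline run in the same experiment, then compare the mutants as pairs across the four experiments.

My one advance check would be to pilot that baseline. I think appreciable pelleting without a mutant is quite plausible, though unproven, and I can't predict the winner. If the baseline is low, I would trust the score. If it approaches the values with the mutants, I would lower the partner dose until it is mostly soluble before ranking them.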